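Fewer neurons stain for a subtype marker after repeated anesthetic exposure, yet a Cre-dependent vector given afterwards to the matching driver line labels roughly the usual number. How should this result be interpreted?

Most likely the neurons are still there and are making less of the marker. Cells that recently lost detectable marker protein, and even transcript, can still contain Cre, perhaps because it outlasts transcription or is made at a low level. A little Cre is enough to switch the vector on permanently, after which its own promoter drives expression. A cell can therefore disappear from the stain and still label brightly. Because the vector came after exposure, it also suggests that those cells were alive and had some Cre at or after injection. It does not show that their transcription or function was normal.

The main alternative is that the viral count conceals real loss. Counts vary with injection placement and spread, so a modest deficit is easily missed, and high titers can add Cre-independent labeling. Less likely, exposure could have induced Cre in other cells. A staining batch or fixation difference is also worth excluding if the groups were processed separately.

The quickest test is to co-stain the injected tissue, processing both groups together, and measure marker intensity in each reporter-positive cell while blinded. Downregulation predicts a shift toward weaker staining and more reporter-positive, marker-negative cells in exposed animals. Check that those cells retain the expected location, morphology and an independent identity marker, such as Kv3.1b for parvalbumin neurons. If they look like another cell type, test the same dose in Cre-negative animals and lower the titer if it leaks. In situ hybridization will help distinguish reduced transcript from a change confined to protein, but absent transcript does not establish leak.

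How long Cre persists is uncertain, so also stain for Cre and the marker at the injection age. Stable Cre counts with a larger marker-negative fraction after exposure indicate that affected cells remained accessible.

To settle survival, label the population about three weeks before anesthesia, then count stereologically, using the animal as the unit. For neonatal exposure, check for Cre at that age, and if the driver is not yet on, use an earlier lineage driver with a reporter allele. Add a recovery group, since returning staining supports reversible regulation, and do any cell death staining within about a day of exposure.

For now, report fewer marker-immunoreactive neurons with no detected change in viral labeling, consistent with downregulation.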